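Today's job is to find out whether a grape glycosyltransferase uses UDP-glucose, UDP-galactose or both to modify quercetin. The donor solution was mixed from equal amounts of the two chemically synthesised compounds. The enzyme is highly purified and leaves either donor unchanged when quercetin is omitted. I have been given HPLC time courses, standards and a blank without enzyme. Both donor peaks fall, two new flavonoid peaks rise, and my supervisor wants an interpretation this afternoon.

An isomer can vanish from a mixture without being a substrate if something converts it into the isomer being consumed. That matters when the mixture is made with an epimerase and then ultrafiltered, because enough activity may remain to let a specific enzyme drain everything.

My donors, though, were made chemically and then combined. No epimerase was ever added, so there is none to carry over. These two compounds do not interconvert on their own in ordinary assay buffer, and the enzyme preparation leaves each one alone in the absence of acceptor. I have no filtrate to test and no reason to add a removal step. I can read the depletion curves in the ordinary way.

First, I will turn peak areas into concentrations with the standards, since the donors and the flavonoids absorb differently.

Second, I will compare each donor with the blank at the same time point. Sugar nucleotides can degrade, and any loss that occurs without enzyme should not be credited to transfer.

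Third, I will match the two new peaks to the quercetin glucoside and galactoside standards, making sure that they are separated well enough to integrate.

Fourth, I will do the usual bookkeeping. The corrected loss of UDP-glucose should equal the glucoside formed, and the corrected loss of UDP-galactose should equal the galactoside. Released UDP should account for the two together. A shortfall would send me looking for hydrolysis or poor recovery of a product.

Fifth, I will use the early samples to describe which donor is consumed faster under these conditions. They began at equal concentrations and compete for the same enzyme, so that is a fair comparison.

Provided that the amounts agree, I will tell my supervisor this afternoon that the enzyme accepts both donors. Depletion with matching products establishes that here, and the data already in hand are sufficient.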